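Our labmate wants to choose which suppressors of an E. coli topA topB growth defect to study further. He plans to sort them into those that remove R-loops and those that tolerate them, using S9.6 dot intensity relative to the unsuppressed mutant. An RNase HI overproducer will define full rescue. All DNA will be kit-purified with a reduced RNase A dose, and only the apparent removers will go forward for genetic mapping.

This sorting could send the wrong strains for mapping. In such preparations, S9.6 detects surviving double-stranded RNA along with hybrids. The unsuppressed mutant is especially prone to this background, compared with the overproducer, so the scale itself can be distorted. A suppressor that merely carried less RNA would look like a remover, while a true remover with abundant RNA could look tolerant.

He needs a hybrid-specific value for every suppressor and both reference strains. The procedure I would suggest, without claiming it is the best one, uses duplicate 300 ng DNA samples in RNase III buffer. Each gets 2 U of RNase III, and one also gets 0.8 μg of RNase HI. Following 3 hours at 37°C, he should extract with phenol/chloroform, precipitate with ethanol and blot matched amounts on a shared membrane.

The intensity lost through the added RNase HI is the value to use, and anything left after both enzymes is excluded. He should map the suppressors whose corrected values fall reproducibly below that of the unsuppressed mutant.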